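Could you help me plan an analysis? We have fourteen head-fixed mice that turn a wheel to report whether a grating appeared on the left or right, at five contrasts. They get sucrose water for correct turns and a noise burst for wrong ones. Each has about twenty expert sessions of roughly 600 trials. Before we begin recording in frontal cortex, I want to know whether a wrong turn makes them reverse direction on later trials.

Start by working out when each mouse was using the grating. Mice drift into bouts of turning one way, and the resulting errors can outweigh real switching and give an overall impression of perseveration. Cutting session ends leaves any bouts they recover from.

Fit each mouse with a GLM-HMM, a hidden Markov model of logistic choice rules, using signed contrast and bias. Try one to four states from multiple starting points and select by held-out session likelihood. Take trials above 0.8 posterior probability in steep, accurate states as engaged, and vary that cutoff.

Then fit logit P(right) = session bias + contrast terms + Σ(a_k·win_k + b_k·err_k) to engaged, disengaged and all trials. The predictors are rewarded and wrong turns (right +1, left −1, otherwise zero) at lags one to seven in the original order. Your headline result is engaged b_k, with negative values meaning reversal. Include error counts and intervals across mice.

If b_k stays positive and flat, or repetition climbs with successive errors, suspect leftover bouts. Evidence for engaged switching is still narrow, so compare your weights with simulated state-switching mice without history effects, analysed identically.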